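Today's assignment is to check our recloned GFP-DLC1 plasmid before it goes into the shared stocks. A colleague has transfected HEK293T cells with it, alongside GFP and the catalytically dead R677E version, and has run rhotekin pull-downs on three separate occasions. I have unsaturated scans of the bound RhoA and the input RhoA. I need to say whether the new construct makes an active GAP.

These are HEK293T cells, where DLC1 lowers total RhoA-GTP enough for a pull-down to detect it. I would need basal membrane imaging in primary endothelium, where local inhibition can hide within an unchanged total, but the existing blots suit this job. I will subtract background, divide bound RhoA by input RhoA for each sample, and normalize to GFP within each experiment. If wild-type DLC1 consistently lowers that ratio and R677E does not, I will record the construct as active.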